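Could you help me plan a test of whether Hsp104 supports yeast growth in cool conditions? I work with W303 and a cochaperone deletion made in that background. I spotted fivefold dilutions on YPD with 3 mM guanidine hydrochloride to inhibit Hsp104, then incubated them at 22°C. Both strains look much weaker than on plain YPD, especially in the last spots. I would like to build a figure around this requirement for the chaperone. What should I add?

Add an HSP104 deletion on plain YPD at 22°C, beside its parent. Unless the deletion reproduces the defect, you cannot attribute it to Hsp104. Guanidine has other effects, and a dose that wild type tolerates at 30°C can severely inhibit it at 22°C, most visibly in dilute spots. The mechanism is unproven, and extra nutrients won't help.

Next, spot both original strains at 22°C on 0, 0.5, 1, 2 and 3 mM. Put W303 on duplicate plates at 30°C to check the batch. Measure colonies on the same days and keep the plates for late growers.

Select the highest concentration at which W303 consistently forms separate colonies. For each strain, divide growth with drug by growth without, then compare those ratios to see whether your mutant is unusually sensitive.

No dose is established as both tolerated and effective at 22°C. Before calling yours Hsp104-inhibiting, passage a [PSI+] reporter on it through single colonies and score curing on drug-free plates against untreated cells. If it fails, rely on genetics.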